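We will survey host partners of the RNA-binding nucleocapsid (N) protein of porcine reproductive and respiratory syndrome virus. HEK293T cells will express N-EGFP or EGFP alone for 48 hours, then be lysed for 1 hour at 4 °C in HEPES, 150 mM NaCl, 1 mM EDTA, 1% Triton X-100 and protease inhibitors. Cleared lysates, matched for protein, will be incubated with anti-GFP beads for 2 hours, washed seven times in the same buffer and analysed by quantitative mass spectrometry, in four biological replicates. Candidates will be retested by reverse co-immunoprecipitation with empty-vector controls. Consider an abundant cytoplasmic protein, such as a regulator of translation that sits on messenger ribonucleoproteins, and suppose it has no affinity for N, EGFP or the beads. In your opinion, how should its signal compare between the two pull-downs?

Your pull-down recovers anything physically connected to N, including proteins connected through another molecule. If you ended up with a convincing but false partner, the step I would suspect is lysis, because the buffer contains no nuclease. N is a basic RNA-binding protein, and with no viral genome present it will have abundant host RNA to bind. A translation regulator sitting elsewhere on the same messenger RNA can then reach the beads without ever touching N.

For that bridge to disappear, the RNA would have to be cut between the proteins or the complexes would have to dissociate. Endogenous RNases will cause some nicking, but a few hours in cold lysate is unlikely to digest it thoroughly. EDTA dissociates ribosomes while leaving many messenger ribonucleoproteins intact, and 150 mM NaCl with Triton preserves many protein–RNA contacts. Seven washes remove loosely trapped material but will retain much of what is tethered. I therefore think bridging is likely here.

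Your controls would all look fine. EGFP binds little RNA, so it measures background from the tag and beads without reproducing the bridge. The reverse co-immunoprecipitation would capture the same RNA from the other end and bring N along, apparently confirming the interaction, while the empty-vector control stayed clean.

I would expect the protein to be clearly and reproducibly enriched with N-EGFP over EGFP alone, plausibly severalfold or more, despite having no affinity for N. To distinguish this from protein-mediated binding, split each lysate and treat one half with RNase A/T1 before capture, confirm digestion and comparable recovery of N, and do the same for the reverse pull-downs. Benzonase is an alternative only if you add enough magnesium to overcome the EDTA. This protein should fall towards the EGFP background after digestion. Partners that persist are better candidates, although showing direct binding would require purified proteins.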